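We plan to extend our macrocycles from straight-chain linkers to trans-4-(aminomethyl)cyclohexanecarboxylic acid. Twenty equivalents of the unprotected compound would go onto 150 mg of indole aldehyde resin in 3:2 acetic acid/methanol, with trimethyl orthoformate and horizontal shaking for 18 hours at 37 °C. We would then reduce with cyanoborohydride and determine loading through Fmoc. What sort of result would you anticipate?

You are relying on one ingredient to react with water while ignoring everything else. Where that selectivity fails, a drying step can cost more product than it gains. Orthoformate might react with your amine or cap the aldehyde as its acetal, so I suspect your loading will be lower than it need be. It would be easy to put that down to the bulky ring and drop the linker.

Straight-chain ω-amino acids load directly under these acidic conditions, but reach about threefold higher loading when abundant 3 Å molecular sieves replace orthoformate. Nobody has established why, and your cyclic compound may behave differently, so try both in parallel.

For the sieve version, first confirm that the amino acid dissolves completely in 7.5 mL of acetic acid. Add it to the resin, 5 g of sieve beads and 5 mL of dry methanol. After shaking, decant the resin away from the sieves and reduce, venting in a hood for hydrogen and HCN. Wash off the dust, and judge the linker by the better of the two Fmoc loadings.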